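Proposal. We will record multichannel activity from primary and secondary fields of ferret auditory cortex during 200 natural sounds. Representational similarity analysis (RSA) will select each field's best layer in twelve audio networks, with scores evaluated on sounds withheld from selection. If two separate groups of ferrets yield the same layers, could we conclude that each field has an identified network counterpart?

Review. Overfitting is the obvious concern, but the withheld sounds address it. Mine is that both groups pass through one scoring method. Checks made inside a method cannot measure how much the answer owes to it. In chemistry, a calculation can pass its own diagnostics and call a molecular ring antiaromatic, while another method labels it differently.

RSA counts every unit, so features absent from ferret cortex handicap a layer, whereas regression can weight them away. Your counterparts could therefore be specific to RSA, however well they replicate.

Such dependence occurs in human fMRI, and needs checking in ferrets. Please also fit cross-validated ridge models to each channel and take each field's median best layer. Express both sets of assignments as relative depths, and compare their correlation with each metric's correlation between ferret groups. A large shortfall would implicate the metric, which more animals are unlikely to fix. Name layers only where the metrics coincide, and test separately under each whether secondary fields lie deeper.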